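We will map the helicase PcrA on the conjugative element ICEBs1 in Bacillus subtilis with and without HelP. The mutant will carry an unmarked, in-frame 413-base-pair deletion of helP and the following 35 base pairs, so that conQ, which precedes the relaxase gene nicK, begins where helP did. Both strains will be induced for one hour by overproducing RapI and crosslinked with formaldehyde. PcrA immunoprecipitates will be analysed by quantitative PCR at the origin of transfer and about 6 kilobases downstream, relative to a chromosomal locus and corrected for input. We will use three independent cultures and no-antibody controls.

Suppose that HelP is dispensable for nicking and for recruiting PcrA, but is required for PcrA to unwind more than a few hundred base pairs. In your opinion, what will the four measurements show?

If this experiment misled you despite clean controls, the likeliest hidden cause would be the deletion reducing nicK expression. You would lose nicking and PcrA recruitment and wrongly blame HelP. That would take a substantial loss of relaxase, though, and your design makes it unlikely. There is no inserted marker or terminator, and conQ takes over helP's start position and upstream translation signals. The origin lies further along, at nicK, and is untouched. Retained PcrA at the origin would itself argue against this problem, and ectopic helP complementation could confirm that.

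The strains will also differ in copy number, because only the wild-type element can replicate. That could shift raw signals severalfold, but your input correction removes it. With ordinary shearing to several hundred base pairs, origin signal will not spill over to a site 6 kilobases away.

I therefore expect wild-type PcrA enrichment at both the origin and the downstream site, probably weaker downstream because the helicase is passing through. The mutant should retain clear enrichment at the origin, possibly higher per copy if stalled PcrA accumulates, while its downstream signal falls to about the chromosomal background, a corrected ratio near one.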